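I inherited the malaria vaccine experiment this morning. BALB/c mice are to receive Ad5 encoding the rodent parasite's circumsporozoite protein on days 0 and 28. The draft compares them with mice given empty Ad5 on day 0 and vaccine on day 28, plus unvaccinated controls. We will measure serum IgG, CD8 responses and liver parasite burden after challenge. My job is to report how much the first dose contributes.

That empty injection worries me. In mice, earlier Ad5 usually weakens or abolishes antibody and CD8 responses to whatever Ad5 later encodes, so the draft would probably exaggerate the first dose's contribution.

I'll add buffer-then-vaccine mice as my primary comparator. Using mean logs, two-dose minus buffer-first gives the total benefit, and empty-first minus buffer-first gives the vector effect.

Antibodies occasionally rise instead, as with fiber-displayed epitopes or, inexplicably, Friend virus antigens. Since labs disagree, I'll check the vector effect separately for IgG, CD8 cells and parasite burden, with two-sided confidence intervals.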